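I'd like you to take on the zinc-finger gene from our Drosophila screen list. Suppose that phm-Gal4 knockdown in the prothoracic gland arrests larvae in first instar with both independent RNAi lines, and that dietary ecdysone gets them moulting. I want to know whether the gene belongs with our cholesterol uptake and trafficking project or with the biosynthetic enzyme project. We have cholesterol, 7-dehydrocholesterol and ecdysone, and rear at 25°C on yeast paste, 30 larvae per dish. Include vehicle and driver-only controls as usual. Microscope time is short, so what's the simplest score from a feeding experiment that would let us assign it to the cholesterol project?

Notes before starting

Ecdysone rescue places the defect in hormone supply, and two independent RNAi lines make an off-target effect unlikely. The remaining question is whether the gland lacks substrate or cannot convert it. Extra dietary cholesterol can overcome poor uptake or trafficking, but shouldn't bypass a missing enzyme.

Would 7-dehydrocholesterol be the better discriminator? It enters after Neverland, so it could rescue either poor cholesterol supply or loss of that first conversion. A zinc-finger protein might easily regulate neverland. Rescue by that compound alone therefore can't assign the gene, and cholesterol is the informative arm.

Could extra cholesterol push enough material through a partly depleted enzyme? In principle, but first-instar arrest with both lines suggests a severe block, and more substrate is unlikely to carry such animals through repeated moults. Requiring substantial development makes that explanation weak enough for a project assignment. Nor does the yeast spoil the comparison. It supplies mainly ergosterol, equally in every dish, and the knockdowns already arrest on it, so the vehicle arm gives a clean baseline.

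Do I need to stage mouth hooks? Arrested larvae can keep feeding and grow somewhat, so size alone could mislead me about one moult. Puparia are unmistakable by eye, however, and first-instar arrest should yield essentially none. Counting them could miss a partial rescue, but that costs me a positive assignment without creating a false one. Failure wouldn't establish an enzyme defect anyway, since a severe transport block might also resist feeding.

I'll score the fraction of the 30 starting larvae that pupariate on cholesterol versus vehicle, in replicate dishes for each line, with the planned driver-only controls. I'll keep counting for about two weeks because rescued animals may be slow. Clear pupariation on cholesterol with both lines, against continued arrest on vehicle, sends the gene to the cholesterol project, and anything less leaves it unassigned. I'd be fairly confident in that positive result, and it needs no microscope time for scoring.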